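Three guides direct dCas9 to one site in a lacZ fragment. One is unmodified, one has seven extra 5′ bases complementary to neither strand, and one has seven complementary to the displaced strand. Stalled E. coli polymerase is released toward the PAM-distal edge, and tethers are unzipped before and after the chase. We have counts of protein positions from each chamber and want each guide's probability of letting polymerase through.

Polymerase rezips the bubble, stripping the guide from its 5′ end. A dangling tail probably helps that peeling start, whereas a paired extension bridges the bubble. Added length therefore predicts little. Expect passage probability T to rank unpaired above unmodified above bridging, and estimate each separately, since evidence for the tail effect is thin.

Let the starting fractions be B (both proteins), A (polymerase only), C (dCas9 only) and N (neither). Measure spontaneous loss probabilities r for polymerase and d for dCas9 with each guide.

If a fraction c of polymerases restarts, the fraction of tethers retaining polymerase over 60 base pairs upstream is U = (A + B)(1 − r)(1 − c). Hence c = 1 − U/[(A + B)(1 − r)].

Polymerase moves on or falls off with probability q = c(1 − r) + r. Without any collision, tethers end up bare or with polymerase downstream at frequency N + Aq + Cd + Bqd. Real collisions occur at frequency Bc(1 − r)(1 − d).

The observed bare-or-downstream fraction F equals that background plus T times the collision frequency, so:

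T = (F − N − Aq − Cd − Bqd)/[Bc(1 − r)(1 − d)]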